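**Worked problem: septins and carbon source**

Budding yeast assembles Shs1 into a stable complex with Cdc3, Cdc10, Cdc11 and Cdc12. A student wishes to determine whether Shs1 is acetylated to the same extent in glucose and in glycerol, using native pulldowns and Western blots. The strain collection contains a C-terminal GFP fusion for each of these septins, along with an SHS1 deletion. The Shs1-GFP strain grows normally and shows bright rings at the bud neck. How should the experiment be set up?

Use the Cdc11-GFP strain, in which Shs1 remains untagged. This choice matters more than any later step. GFP on the Shs1 C terminus removes much of its detectable acetylation, so both media could yield nearly empty lanes. Bright rings demonstrate assembly only. Substituting a 3 kDa epitope is no safeguard, as it apparently suppresses the signal too.

1. Grow the strain in each medium and capture native complexes on anti-GFP beads.
2. Wash with buffer containing 300 mM sodium acetate and 0.5% NP-40.
3. Resolve the eluates on 7.5% gels, checking that Shs1 separates from Cdc3.
4. Silver-stain one portion and probe the others with two independent anti-acetyl-lysine antibodies.
5. Identify Shs1 by its absence from a Cdc11-GFP preparation lacking SHS1.
6. Compare the media using Shs1 acetyl signal divided by Shs1 recovered.

Why the tag interferes is unknown, the effect has not been quantified, and N-terminal fusions are untested. Before using any tagged Shs1 for this purpose, measure its ratio alongside that of the native protein.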